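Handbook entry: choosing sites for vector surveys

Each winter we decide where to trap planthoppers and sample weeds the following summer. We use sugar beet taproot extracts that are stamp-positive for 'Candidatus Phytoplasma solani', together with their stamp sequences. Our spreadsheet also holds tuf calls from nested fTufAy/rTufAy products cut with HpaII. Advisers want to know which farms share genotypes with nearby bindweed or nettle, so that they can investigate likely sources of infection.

Complete the beet genotypes before matching farms to weeds.

1. Count stamp-positive roots lacking a clear tuf product. Routine primers may lose nearly half, so a farm's apparent profile may be unrepresentative.
2. Reamplify those original extracts using fusAF1/tufBR1, then semi-nested fusAF2/tufBR1. This should fill most gaps. Log recovery by farm, since performance across regions is uncertain.
3. Digest old and new products separately with HpaII (37°C) and TaiI (65°C), including weed samples. Without TaiI, tuf-d passes for tuf-b and can suggest a false link to bindweed.
4. Read 8% polyacrylamide gels against tuf-a, tuf-b and tuf-d standards from the corresponding primers, because amplicon length affects the pattern.
5. Sequence representative genotypes, especially tuf-b samples whose stamp falls in the nettle-associated cluster. These may be tuf-b2, which would change the suspected source. Recheck tuf-d paired with anything but STOL, its expected stamp partner.
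6. Rank sites using both markers, retaining stamp-only records because they may hold unusual genotypes. Treat matches as leads, since shared genotypes do not prove transmission.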